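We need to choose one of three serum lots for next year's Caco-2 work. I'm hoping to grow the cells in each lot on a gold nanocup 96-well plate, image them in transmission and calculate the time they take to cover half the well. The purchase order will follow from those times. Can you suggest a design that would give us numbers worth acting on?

Your times depend on getting a solid attachment curve first. Letting each serum condition the bare gold is tempting, but Caco-2 cells take hold better and signal more strongly on polyethyleneimine (PEI) than on bare gold, poly-L-lysine or collagen IV.

Treat wells and blanks with 50 µL of PEI at 100 µg/mL for two hours at 37°C. Wash twice in sterile water, since dissolved PEI is toxic. Plate 20,000 cells in 100 µL. Halving that to stretch out the growth phase would leave you with sparse signals.

Give each lot triplicate wells on PEI and on bare gold, with its own blanks. The bare wells check the benefit, which isn't the same in every lab, and they matter because PEI's influence on treatment responses remains unsettled.

Read every 15 minutes and image hourly for 72 hours, interpolating the half-coverage time from the images. Use the PEI times if that surface gives higher corrected signal and coverage with viable cells over the first 48 hours. Order the fastest lot that also performs well on bare gold.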